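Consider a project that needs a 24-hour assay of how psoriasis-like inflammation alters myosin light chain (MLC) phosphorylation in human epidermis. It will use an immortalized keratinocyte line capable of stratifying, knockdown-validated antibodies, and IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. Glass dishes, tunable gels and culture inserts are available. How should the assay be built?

Antibody specificity is the customary concern, but the knockdown validation addresses it.

The open choice is which property of the tissue to preserve. Copying a bulk property, such as softness, may achieve little if the structures carrying the signal are missing, because their replacements can respond differently.

Here a gel supplies softness but no differentiated upper layers held together by junctions. Inflammation weakens those junctions while enlarging monolayer matrix adhesions, which may explain why a gel assay gives the wrong direction for epidermis.

These cytokines increase phospho-MLC in monolayers throughout 0.5–50 kPa, but decrease it in stratified epidermis by 24 hours. Junction disruption and nuclear YAP occur in both, so neither is a usable proxy.

Build the assay on epidermis reconstructed on the inserts. Map phospho-Ser19 and phospho-Thr18/Ser19 MLC in untreated sections first. Then measure background-subtracted mean intensity across treated and control epidermis, inspect each layer, and record whether cell outlines remain continuous. Confirm stimulation by IL-8 induction and by increased phospho-MLC in a parallel monolayer.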